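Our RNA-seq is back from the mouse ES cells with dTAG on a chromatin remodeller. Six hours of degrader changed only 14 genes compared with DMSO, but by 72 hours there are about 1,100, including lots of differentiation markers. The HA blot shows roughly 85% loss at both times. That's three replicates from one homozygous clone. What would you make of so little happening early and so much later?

I'd read this as a small direct response followed by a largely secondary one, as the cells drift out of pluripotency. Remodeller loss can change accessibility within an hour, while mRNA levels lag, and 72 hours allows several divisions for effects to spread. Your 14 genes are the best candidates for direct targets, so see whether they include pluripotency or signalling regulators and keep moving in the same direction.

You may also be undercounting early effects, because stable transcripts change little in six hours. You can check that with the data you have: analyse intronic reads as a proxy for transcription, which works best with ribo-depleted libraries, and test whether the late genes already shift as a group at six hours, without a fold-change cutoff. The other possibility is that the remaining 15% sustains most targets. That is 15% of the tagged clone's level, which tagging may have shifted, so blot beside parental cells with an antibody against the remodeller itself to see how much of the normal amount is left. Titrate the degrader from 50 to 500 nM, compare dTAG-13 with dTAGV-1, and blot the chromatin fraction. HA staining will show whether the residue is in every cell or a few nonresponders.

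Next I'd run ATAC-seq and TT-seq or SLAM-seq at 0, 2 and 6 hours, with RNA-seq at 12, 24 and 48 hours and HA CUT&RUN in untreated cells. Bound sites that change accessibility first, followed by nearby transcription, make the case for direct regulation. If the budget covers only one assay, choose early ATAC-seq. Widespread changes would mean that chromatin responds promptly and expression lags or is buffered. Few changes despite deeper depletion would point to compensation by another remodeller, or an effect that requires replication.

Before building on the late result, confirm a handful of genes by qPCR in a second clone and in degrader-treated parental cells, since three replicates of one clone can't exclude a clone prone to differentiation. Match cell density and refresh the medium and degrader daily, because crowding alone shifts these markers. Nanog and Oct4 staining at 72 hours will tell you whether the whole culture is shifting or a minority has differentiated.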